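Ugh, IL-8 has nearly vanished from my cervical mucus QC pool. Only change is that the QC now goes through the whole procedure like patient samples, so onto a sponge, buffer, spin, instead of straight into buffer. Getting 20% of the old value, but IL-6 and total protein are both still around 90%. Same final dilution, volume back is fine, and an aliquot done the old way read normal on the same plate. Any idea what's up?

Your IL-8 is most likely sticking to the sponge. It is a positively charged chemokine that binds readily to negatively charged surfaces, so it can be retained while IL-6 and bulk protein wash out. Less likely, something leaching from the sponge is interfering with the IL-8 assay.

One plate will separate these. Put IL-8 standard in buffer containing BSA through a sponge, spike the same amount into eluate from a blank sponge, and compare both with untouched standard. If only the first is low, it is binding. If both are low, suspect interference, and try diluting further or prewashing the sponges.

For binding, try elution buffer with 0.5 M total NaCl, 0.05% Tween 20 and 0.5% BSA. Soak for 30 minutes in the cold, spin, repeat and pool. Dilute to a salt level the assay tolerates, match the standards, and recheck IL-6. BSA will spoil your total protein measurement, so leave it out if you need both from one eluate. If recovery stays below about 80%, compare another sponge material or a flocked swab against a no-sponge aliquot, using split low and high mucus pools. Check every analyte you report, since a material that releases IL-8 may retain something else.

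The bigger issue is that patient samples have probably been losing IL-8 all along, and the new QC has exposed it. Hold those results, and don't simply multiply by five, as the loss may vary with concentration and mucus load. Freeze any spent patient sponges for possible re-extraction.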